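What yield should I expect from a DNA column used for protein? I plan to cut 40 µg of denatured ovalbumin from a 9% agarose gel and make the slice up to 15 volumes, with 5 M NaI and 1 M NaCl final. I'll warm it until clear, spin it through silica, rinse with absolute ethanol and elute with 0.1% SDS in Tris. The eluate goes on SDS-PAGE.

Best answer: Most people would worry about so much agarose interfering, but your dilution brings it to 0.6%, which works well.

I'd look instead at the fact that you heat the sample before capturing it. A purification on a solid needs the material both to stick and to let go, and anything that changes it beforehand can spoil the release while leaving the capture intact. Little runs through, so the method seems to be working.

Here your protein is warmed in iodide with nothing to protect it. It may oxidise into crosslinked aggregates, although that explanation is only inferred. Expect little ovalbumin in the flow-through and a poor yield in the eluate too, with the rest probably still on the silica. You could easily waste a week trying to improve the binding.

The main loss in this method appears to be failed elution, and you reduce it by adding fresh DTT or β-mercaptoethanol to about 1% before heating. Putting it only in the eluent is insufficient, even at 2% DTT. For each volume of gel, add 10 volumes of 7.5 M NaI, 4 volumes of 3.75 M NaCl and the reductant, then warm only until the slice dissolves. Keep your rinse and your SDS elution. With the full method, including a pH just below 5 that mainly helps smaller proteins, you can hope for roughly 30 µg back.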